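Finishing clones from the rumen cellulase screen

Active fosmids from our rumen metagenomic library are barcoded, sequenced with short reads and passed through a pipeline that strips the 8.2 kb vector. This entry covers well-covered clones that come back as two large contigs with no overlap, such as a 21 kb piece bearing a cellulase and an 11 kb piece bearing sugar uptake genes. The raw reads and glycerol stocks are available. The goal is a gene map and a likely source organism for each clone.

Short reads collapse identical vector copies into one sequence, so a circle with two inserts and two backbones can look like one interrupted insert after stripping. Normal length does not exclude this. The example totals 40.2 kb with one backbone and 48.4 kb with two, both within lambda's range of roughly 38 to 52 kb.

1. Restreak the stock and work from one colony, because a mixture of two clones can mimic a double construct.
2. Count contig ends adjoining vector in unstripped reads from the pure clone. One interrupted insert has two such ends, while two inserts have four.
3. Divide median vector depth by median insert depth. A value near one suggests one backbone, and a value near two suggests two. Coverage bias can mislead, and unbarcoded pools invalidate the ratio. Steps 2 and 3 follow from geometry but have not been validated, so check them against the next steps.
4. Obtain long reads and assemble the full circle with vector retained. Require reads spanning each entire backbone into unique DNA on both sides. This step matters most, because those reads show what each copy connects.
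5. Digest with an enzyme that cuts once per backbone and nowhere else, to test the map independently. Expect one fragment from an ordinary fosmid and two from a double construct, with sizes summing to the assembly length.
6. If vector separates the inserts, annotate and classify them separately, since they may come from different microbes. Flag edge genes as possibly truncated. Subclone or express candidates, because either insert could supply the activity.
7. If reads or a sequenced PCR product join the contigs without vector, treat them as one insert. Gene order within each contig is useful either way.

How often double constructs occur is not established. Record any unresolved clone as two contigs of unknown linkage, representing either one interrupted insert or independently cloned fragments.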